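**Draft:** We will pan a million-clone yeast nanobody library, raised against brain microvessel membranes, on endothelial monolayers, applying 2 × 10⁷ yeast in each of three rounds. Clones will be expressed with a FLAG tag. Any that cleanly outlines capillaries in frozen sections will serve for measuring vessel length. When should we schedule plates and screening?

**Comments:** Losing rare clones is the customary worry, but twentyfold coverage is ample.

Recovery from entire wells does lump a target with whatever borders it, much as phage stuck outside a cell get counted among those taken in. Here, clones against deposited matrix could outnumber those against cells, and a search for surface receptors would need subtraction on target-cell matrix in every round. That confusion only does harm, however, if the compartment matters. A basement membrane stain traces a capillary's length too, so subtraction would discard useful reagents. Keep the ordinary schedule.

1. Seed cells to reach confluence for each round.
2. Pan directly for two hours at 4°C, wash three times, and regrow.
3. After round three, screen soluble clones on sections and keep those giving continuous outlines with little background.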